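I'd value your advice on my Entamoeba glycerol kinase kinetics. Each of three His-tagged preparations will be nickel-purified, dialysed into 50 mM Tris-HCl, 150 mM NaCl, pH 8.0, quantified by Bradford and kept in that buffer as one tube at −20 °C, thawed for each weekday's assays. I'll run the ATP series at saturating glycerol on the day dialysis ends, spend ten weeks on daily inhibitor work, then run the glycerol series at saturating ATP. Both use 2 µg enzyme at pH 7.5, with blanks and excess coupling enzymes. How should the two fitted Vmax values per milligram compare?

I'd expect the glycerol series to give a lower Vmax per milligram, possibly much lower, because of how the enzyme is stored.

In principle the two values should agree, since both extrapolate to the rate with both substrates saturating. But ten weeks of weekday use comes to about fifty freeze-thaw cycles, in Tris and salt with no cryoprotectant. Each slow freeze concentrates the salt, shifts the pH and exposes the protein to ice surfaces. I can't say how sensitive your kinase is, but as a rough illustration, losing just 2% per cycle would leave only about 36% of the activity.

You'd still be dividing by 2 µg from the original Bradford, so inactive protein would count as enzyme. Blanks and excess coupling enzymes won't correct that, and all three preparations share the treatment, so they could agree convincingly.

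I'd run both series together on fresh enzyme, then snap-freeze single-use aliquots at −80 °C for the inhibitor work, checking one standard saturating reaction each day to track activity.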